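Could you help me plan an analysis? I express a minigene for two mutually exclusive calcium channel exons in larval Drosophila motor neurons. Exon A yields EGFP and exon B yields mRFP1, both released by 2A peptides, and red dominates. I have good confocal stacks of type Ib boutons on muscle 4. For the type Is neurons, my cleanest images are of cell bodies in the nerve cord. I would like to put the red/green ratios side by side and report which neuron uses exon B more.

Collect the missing images so that you can compare boutons with boutons and somata with somata. Although splicing is nuclear and the fluorophores diffuse, terminals can favor the dominant exon more strongly. Your Ib neurons could therefore look richer in B simply because of where you measured.

Also build the reporter with its colors exchanged, and image both lines at fixed settings, avoiding mRFP1 aggregates. Let R1 be red/green in your present line and R2 be green/red in the new one. For each neuron type and compartment, the molar B:A reporter ratio is sqrt(R1 × R2). Check that red's relative detection efficiency, sqrt(R1/R2), is similar between neuron types.

Next, calculate D = log2[(B/A in boutons)/(B/A in somata)] for each line, with larvae as replicates. A shift tied to the exon keeps its sign in both lines, whereas a color artifact reverses it. I would predict positive values, but the evidence covers only one gene, so test two-sided. No established conversion factor can make your existing images comparable.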